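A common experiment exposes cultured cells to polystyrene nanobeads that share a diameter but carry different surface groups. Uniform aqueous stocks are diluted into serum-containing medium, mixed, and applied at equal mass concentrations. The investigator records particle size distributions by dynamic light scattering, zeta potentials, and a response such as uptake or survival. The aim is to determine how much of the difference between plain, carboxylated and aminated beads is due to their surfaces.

Cells respond to the objects that reach them. Since clusters travel and enter cells differently from single beads, isolating a surface effect requires comparable dispersions.

Each dispersion results from the stock, the medium, the mixing and the elapsed time. Identical mixing would control its contribution only if every surface responded alike. However, sonication can aggregate aminated beads in serum-containing medium while leaving plain and carboxylated beads dispersed. A sonicated sample therefore confounds medium with mixing. Zeta potential cannot separate them, because aminated beads can be almost neutral and still mostly single after vortexing.

The procedure follows from separating these four contributions.

1. To isolate the stock, measure it in water. A polydispersity index (PDI) below roughly 0.08 implies little existing aggregation.
2. To isolate mixing, hold everything else fixed. Split one dilution in exposure medium, vortex one part, sonicate the other, and measure immediately. Include a blank, since serum also scatters. This is the decisive comparison.
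3. If only the sonicated part broadens, sonication is responsible and should be omitted. If both are poor, examine what they share, namely medium, concentration and stock.
4. Because the goal is equal dispersion, choose separately for each surface the gentlest treatment that reproducibly gives one main peak near bead size and a PDI of about 0.2 or less. Begin with vortexing for aminated beads.
5. Small-particle scattering grows roughly as diameter to the sixth power, so doubling diameter gives about 64 times the signal. Use electron microscopy to establish that most beads are actually single.
6. To isolate time, measure again after the whole exposure. Vortexed aminated beads can cluster gradually, so prepare them immediately before use and qualify late results.

This reasoning requires no mechanism, and none is established. The effect is documented only under narrow conditions, so repeat the split when conditions change. Powders and aggregated stocks may still require sonication.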